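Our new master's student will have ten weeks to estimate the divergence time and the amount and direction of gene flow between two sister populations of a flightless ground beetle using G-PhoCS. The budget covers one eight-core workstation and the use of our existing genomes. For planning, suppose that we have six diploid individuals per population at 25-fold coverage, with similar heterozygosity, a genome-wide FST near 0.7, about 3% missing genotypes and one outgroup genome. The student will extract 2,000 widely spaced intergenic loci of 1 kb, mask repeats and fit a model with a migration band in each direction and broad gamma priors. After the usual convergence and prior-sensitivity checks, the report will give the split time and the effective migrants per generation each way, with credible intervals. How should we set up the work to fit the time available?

With FST near 0.7, we expect substantial sorting between the populations, which is a reasonable setting for this model. Migrant haplotypes should stand out, whereas barely differentiated populations would leave recent separation and heavy exchange hard to distinguish. Shared variants might be ancestral, but G-PhoCS models that explicitly, and similar heterozygosity gives us no hint of a severe one-sided bottleneck.

Little should be lost or distorted between reads and alignments. At 25-fold coverage, heterozygotes should be called reliably, 3% missingness is minor, and the program integrates over unknown phase. Collapsed repeats could masquerade as shared variation, but masking removes much of that risk. Short, widely spaced intergenic loci limit recombination within loci, linkage between them and the influence of selection, while the outgroup helps account for differences in mutation rate.

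The output then has to become biological quantities. Multiplying a band's scaled migration rate by the recipient population's theta and dividing by four gives effective migrants per generation, with the mutation rate cancelling. Split time in years does depend on an assumed mutation rate and generation time, so it will be less certain than its credible interval suggests. If exchange has been very rare, direction may remain unresolved, but upper bounds would still be a useful answer.

Runtime is what we can least predict. Still, thirteen individuals at 2,000 loci is a modest problem, and we would expect chains to take days to a couple of weeks. Slow mixing between split time and migration is possible, and the planned convergence checks should expose it.

We will go ahead as designed. Weeks one and two cover locus extraction, control files and the usual short tuning run. Weeks three to six go to four independent chains on two cores each, with the student drafting the methods meanwhile. The prior-sensitivity runs take weeks seven and eight, leaving the last fortnight to convert the posterior samples and write the report.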